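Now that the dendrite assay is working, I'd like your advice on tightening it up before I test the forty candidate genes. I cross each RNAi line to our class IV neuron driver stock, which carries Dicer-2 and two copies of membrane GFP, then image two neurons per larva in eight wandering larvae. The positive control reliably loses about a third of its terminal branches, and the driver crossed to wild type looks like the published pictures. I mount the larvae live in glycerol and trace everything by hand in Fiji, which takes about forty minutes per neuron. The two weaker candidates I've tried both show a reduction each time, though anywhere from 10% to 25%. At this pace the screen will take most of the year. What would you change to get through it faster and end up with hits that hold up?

I'd stop tracing everything, since that's over 400 hours, and screen in two stages.

1. Count terminal tips in a fixed region of ddaC, always in the same segments. Validate this against your existing tracings, including the weak candidates. Automated skeleton analysis in Fiji is faster still if your images threshold cleanly.
2. Standardise egg collections, crowding and temperature, and image promptly after mounting, before dendrites bleb.
3. Include your positive control and a background-matched irrelevant RNAi in every batch, since wild type doesn't control for hairpin expression.
4. Score blind and average per larva, so your n is eight.
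5. Retest anything down by about 10% or more using fresh crosses and roughly twenty larvae. Confirm with a non-overlapping hairpin or mutant, because Dicer-2 increases off-target effects, and fully trace only confirmed hits. For your best few, check that the effect is similar with a different, single-copy membrane marker, since a GFP load that control neurons tolerate might worsen a partial knockdown.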